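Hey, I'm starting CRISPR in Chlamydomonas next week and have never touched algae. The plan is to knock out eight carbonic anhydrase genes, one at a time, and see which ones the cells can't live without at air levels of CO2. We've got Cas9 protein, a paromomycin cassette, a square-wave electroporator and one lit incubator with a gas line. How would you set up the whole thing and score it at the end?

I'd knock the cassette into each gene with Cas9 RNPs and keep everything at 3–5% CO2 from recovery until scoring, or you'll lose the mutants you want. Start with CAH3, whose mutants grow poorly at low CO2, and order a cia5 control. CAH1/2 and CAH4/5 are very similar pairs, so plan on doubles.

Grow CC-125 in TAP at 25 °C to about 2 million cells/mL. Concentrate to 100 million/mL in TAP with 40 mM sucrose and heat shock at 40 °C for 30 minutes. Try two early exon guides per gene, each with roughly 5–10 µg Cas9 and 0.5–1 µg cassette carrying 50 bp homology arms. For 40 µL in a 2 mm cuvette, start near 250 V with two 8 ms pulses, optimising with cassette alone. If delivery is poor, use autolysin or a wall-deficient strain.

Recover overnight in dim light, then plate on 10 µg/mL paromomycin. After 7–10 days, PCR 48–96 colonies, restreak and sequence, keeping two or three independent mutants.

Score on minimal medium, because acetate masks the phenotype. Spot tenfold dilutions beside the parent and cia5, and compare high CO2 with air after a week under matched light. With one incubator, pipe the CO2 into a clear, vented box. A hit fails only in air across independent lines and is rescued by complementation. If a gene yields no mutants, score it as undetermined and try new guides, since poor cutting or an awkward locus looks just like lethality.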